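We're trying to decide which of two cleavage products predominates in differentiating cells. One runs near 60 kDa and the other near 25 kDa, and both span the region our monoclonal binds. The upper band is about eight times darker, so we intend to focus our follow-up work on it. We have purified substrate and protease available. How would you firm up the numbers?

Equal numbers of two fragments can produce very unequal bands, even when both contain the complete epitope. This is documented too sparsely to predict your antibody's behavior, so test the ranking.

Generate both products from purified substrate and verify them by mass spectrometry. Measure identical loads by Coomassie and immunoblot, within linear ranges. For each product, calculate response = blot signal × sequence-calculated mass/stain signal. Check that these responses hold in denatured lysate, then divide each cellular band by its own response. Choose your follow-up target from those corrected amounts.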